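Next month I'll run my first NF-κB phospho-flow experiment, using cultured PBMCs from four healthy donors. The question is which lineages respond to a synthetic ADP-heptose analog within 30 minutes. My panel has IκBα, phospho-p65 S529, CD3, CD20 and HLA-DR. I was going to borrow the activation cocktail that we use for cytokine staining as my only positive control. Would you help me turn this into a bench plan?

You'll want two positive controls: PMA by itself for T and B cells, and ultrapure LPS for monocytes.

Cytokine cocktails pair PMA with ionomycin because outputs such as IL-2 need calcium-dependent NFAT signaling. For your readout, PMA is sufficient in lymphocytes. It activates protein kinase C upstream of IκB kinase, and essentially the whole T and B populations respond. Monocytes give no robust response to the same treatment, so don't rely on PMA to validate that gate. They respond strongly to LPS, which doesn't activate T or B cells at 30 minutes.

1. Culture part of each donor's cells with 1,000 U/mL IFN-γ for 16 hours, and part without. T cells and monocytes need this priming to respond robustly to 10 μM ADP-heptose, although B cells don't, so it is the first thing to try for your analog.
2. From the unprimed cells, prepare 200 μL tubes with vehicle, 50 nM PMA, 100 ng/mL ultrapure LPS and the analog. From the primed cells, prepare vehicle and analog tubes.
3. Incubate for 30 minutes in a 37°C water bath.
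4. Stop each tube with 2 mL of BD Phosflow Lyse/Fix buffer, and keep it at 37°C for another 10 minutes.
5. Permeabilize for 30 minutes in BD Perm Buffer II on ice, block, and add your panel.
6. Separate the lineages with CD3, CD20 and HLA-DR. Look for IκBα loss and phospho-p65 gain against the vehicle sample of the same lineage and priming state.

With your first donor, include a PMA plus ionomycin tube for comparison. Verify that PMA alone moves essentially all T and B cells, and tally the events in each gate so that lost monocytes don't go unnoticed.

Report a lineage as negative for the analog only if it stays unshifted after priming and responds to its own control, PMA for lymphocytes or LPS for monocytes.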